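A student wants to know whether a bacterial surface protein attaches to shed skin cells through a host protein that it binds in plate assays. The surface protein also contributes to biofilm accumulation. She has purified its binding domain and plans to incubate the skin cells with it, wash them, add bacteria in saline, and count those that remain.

**Why might her counts mislead?**
Biofilm proteins often bind themselves. Her domain could cover the host ligand yet anchor incoming bacteria, leaving totals unchanged, even without added zinc.

**What should she do instead?**
She should block with a different adhesin that shares the ligand, alongside buffer and equimolar own-domain and nonbinding controls. She should record both totals and the fraction in clumps.

**What would unchanged totals with new clumps mean?**
The ligand could still matter. Bridging is a plausible but unproven explanation, testable by checking whether immobilised domain captures only adhesin-positive bacteria.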